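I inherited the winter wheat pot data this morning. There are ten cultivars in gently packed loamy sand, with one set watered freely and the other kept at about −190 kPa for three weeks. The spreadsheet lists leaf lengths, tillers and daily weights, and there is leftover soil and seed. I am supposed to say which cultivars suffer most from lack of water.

That soil could have hardened to nearly 1 MPa, and 0.75 MPa stunts even fully watered wheat. Sorting by growth loss might just sort by sensitivity to impeded roots. I'll take penetrometer readings at both moisture levels first. If resistance climbs, I'll regrow the cultivars in wet sand columns under 17 kg on a 14 cm disc, with foam on the controls. Matching stressed-to-control leaf length ratios and rankings would be indirect support for hardening. For now, my heading will read "sensitivity to moderate soil drying", with water shortage marked as unproven.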